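Inducible gene deletion lets us ask what a protein does in mouse sperm precursors. The protein can vanish within days, but cells that need it then die and probably aren't replaced. Collect the testis late and you mostly examine cells that escaped deletion, so the defect looks mild. In general, when a treatment handicaps the cells it affects, waiting empties your sample of the evidence.

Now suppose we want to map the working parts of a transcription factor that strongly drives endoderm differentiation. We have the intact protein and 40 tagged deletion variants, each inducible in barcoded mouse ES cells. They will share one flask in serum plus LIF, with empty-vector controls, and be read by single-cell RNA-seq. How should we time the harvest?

Here too, success carries a cost for the cell. Cells with a working variant correspond to the deficient sperm precursors, while cells with a broken one carry on like the escapers. After a long induction, the most active variants may have too few cells to score, and we could mistake a dispensable region for an essential one.

The testis can't give us the timetable, which is a fact about ES cells. Potent factors remodel their transcriptome within 12–24 hours despite LIF, and slower division and death then thin those cells out. Even a three-day wait selectively loses strong hits. So harvest at about 24 hours, record how many cells support each variant's score, and retest any scarce variant alone before calling it inactive.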